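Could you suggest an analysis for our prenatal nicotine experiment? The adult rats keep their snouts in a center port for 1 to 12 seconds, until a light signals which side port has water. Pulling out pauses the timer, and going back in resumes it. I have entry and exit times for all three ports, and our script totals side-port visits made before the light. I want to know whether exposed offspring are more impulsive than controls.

The usual score, early side-port visits, misses responses that a rat starts and then cancels. These are several times more common and can reveal differences that completed responses miss.

Classify every withdrawal before the light, excluding sensor flicker and long absences. A quick return without a side visit is a premature initiation, while an early side entry is a false alarm. Divide each rat's counts by its trials, and compare groups on both as main outcomes. Analyze short and long holds separately, fixing the boundary beforehand, because easy trials can dilute an effect.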